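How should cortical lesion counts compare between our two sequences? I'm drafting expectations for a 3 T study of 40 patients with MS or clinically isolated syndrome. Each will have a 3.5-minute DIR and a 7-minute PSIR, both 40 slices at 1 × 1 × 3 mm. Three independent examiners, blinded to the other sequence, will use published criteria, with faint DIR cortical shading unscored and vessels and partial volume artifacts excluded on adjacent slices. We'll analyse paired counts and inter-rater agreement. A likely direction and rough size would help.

I'll follow a lesion from the tissue to the tally. It starts as a small patch of demyelinated cortex with modestly lengthened T1 and T2, and it is then averaged with its surroundings in a 3 mm slice. Both sequences lose many thin subpial lesions here, and the matched voxels make that loss similar. DIR then suppresses white matter and CSF, sacrificing much of the cortical signal too, so a small lesion becomes a slight brightening in a noisy, uneven ribbon. PSIR preserves the sign of the magnetisation and has twice the acquisition time, giving a darker focus against well-defined cortex.

At the reading stage, I wonder whether leaving faint DIR shading unscored could manufacture the difference. To explain a severalfold gap, examiners would have to discard more identifiable lesions than they accept. Some shading will prove to be lesion when viewed beside PSIR, but on DIR alone it is hard to distinguish from normal cortical variation and artifact. That ambiguity is a limit of the image. Looser scoring would recover a few lesions while adding false positives, so I doubt it would close the gap.

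I also consider what could enter the wrong tally. Vessels and perivascular spaces can look like dark lesions on PSIR, though shape and your adjacent-slice checks should remove most. Its sharper grey-white boundary will move some lesions between the juxtacortical, leukocortical and intracortical categories, which should affect subtype counts more than the overall direction.

I would expect PSIR to give clearly higher counts, roughly threefold, with about two- to fivefold plausible. Most patients with lesions should show more on PSIR, and some who are negative on DIR, particularly those with clinically isolated syndrome, should become positive. Agreement will probably be similar or better on PSIR. I'd describe this as greater detection with these two protocols, since both will still miss much cortical pathology.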